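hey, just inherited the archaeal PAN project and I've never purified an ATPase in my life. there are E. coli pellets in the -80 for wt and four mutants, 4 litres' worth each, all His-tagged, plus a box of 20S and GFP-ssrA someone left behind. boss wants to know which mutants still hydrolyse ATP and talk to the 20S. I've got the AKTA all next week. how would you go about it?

I'd purify all five, then measure ATP hydrolysis and GFP-ssrA degradation. Start with wild type and half of each pellet.

Assuming it's Methanocaldococcus PAN, lyse in 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol and 20 mM imidazole. Heat at 70 °C for 15 minutes to precipitate host proteins, testing mutant aliquots first. Spin, bind to nickel, elute with 300 mM imidazole and run Superose 6 to check assembly.

Measure hydrolysis by malachite green at 45 °C with 1 mM ATP and 10 mM MgCl2, subtracting enzyme-free blanks. Follow GFP fluorescence loss with roughly 100 nM hexamer, 50 nM 20S and 1 µM substrate, including no-ATP and no-20S controls. Test the inherited reagents with wild type first.

Purifying without nucleotide might distort a mutant's behaviour. Before calling one dead, repurify it and wild type from the spare halves with 1 mM ADP throughout, matching final ADP across assays because it inhibits.

Order LFP peptide now, since it reports 20S gate opening even when mutants can't unfold GFP.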